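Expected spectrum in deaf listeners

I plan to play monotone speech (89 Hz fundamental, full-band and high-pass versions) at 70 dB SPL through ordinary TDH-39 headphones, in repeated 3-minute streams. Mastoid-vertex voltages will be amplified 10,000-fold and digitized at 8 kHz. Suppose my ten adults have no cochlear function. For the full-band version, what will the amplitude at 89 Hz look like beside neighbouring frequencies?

A TDH-39 makes sound by passing the audio current through a coil, which also produces a magnetic field following the stimulus waveform. Ordinary versions are not magnetically shielded, and the coil sits centimetres from the mastoid electrode. That field induces a voltage in the loop formed by the leads and head, whether or not the listener hears anything.

You should therefore expect a peak at 89 Hz standing above the neighbouring frequencies, even with no cochlear function. Full-band monotone speech drives the coil at that frequency, and minutes of recording concentrate the pickup into a narrow band while background EEG remains spread out. Its size will depend on lead placement, but it could match or exceed a real frequency-following response, which is typically a fraction of a microvolt. Your amplifier will boost both equally.

This peak would be stimulus artifact, and it would contaminate recordings from hearing listeners too. Use tube insert earphones with shielded transducers kept away from the electrodes, and confirm that the peak is absent with the tubes clamped.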